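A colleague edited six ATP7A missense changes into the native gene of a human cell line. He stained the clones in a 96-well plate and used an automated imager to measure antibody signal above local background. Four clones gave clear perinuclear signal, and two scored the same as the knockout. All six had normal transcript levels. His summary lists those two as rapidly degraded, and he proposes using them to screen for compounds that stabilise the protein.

The two clones need a Western blot before any screen is built on them. Endogenous ATP7A stands out mainly because it gathers in the trans-Golgi network. Once dispersed, even a normal amount can sink into the background that the software subtracts. With normal transcript, failed Golgi localisation should be his first suspicion.

He should proceed as follows.

1. Restain with a Golgi marker after chelating copper with bathocuproine disulphonate and, separately, after copper loading. Include parental and knockout wells. Golgi signal that leaves with copper indicates regulated trafficking, and signal that stays indicates trapping. Clones blank in both conditions are unresolved. Copper-loaded parental wells will show how faint dispersed protein looks on this imager.

2. Blot each unresolved clone beside the same controls, with equal loading. This is the deciding step, because band strength does not depend on where the protein sat in the cell. A normal band means failure to concentrate in the Golgi, making the clone suitable for trafficking studies and a poor choice for a stabiliser screen.

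3. If the band is weak or missing, confirm the transcript level and sequence RT-PCR products across the edited exon. An apparent missense change can cause exon skipping without lowering total RNA.

4. If protein is low despite normal, correctly spliced RNA, compare cultures grown at 30 °C and 37 °C on one blot. More protein in the cooler culture supports a folding defect.

5. Test activity by expressing the variant cDNA in yeast lacking Ccc2, checking expression and growth under iron limitation. This bypasses splicing, so rescue does not prove that the clone makes active protein.

The expectation of dispersal rests on few patient lines, so each clone needs its own blot. Placing the protein in vesicles or at the surface would also require fractionation or surface labelling.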